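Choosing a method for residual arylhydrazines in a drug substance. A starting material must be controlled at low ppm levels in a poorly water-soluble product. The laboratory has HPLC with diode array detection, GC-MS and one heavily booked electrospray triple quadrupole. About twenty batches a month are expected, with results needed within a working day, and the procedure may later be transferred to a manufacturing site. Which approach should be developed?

Develop HPLC with diode array detection after derivatisation with 4-nitrobenzaldehyde. The resulting hydrazones typically absorb around 400 to 420 nm, where most drug substances absorb little, and are more stable than the free hydrazines. The method also avoids the triple quadrupole queue and transfers to almost any QC laboratory.

1. Dissolve the sample at about 20 mg/mL in DMSO or a DMSO and acetonitrile mixture, with the reagent already present. At this loading, 1 ppm corresponds to 20 ng/mL. Use amber glass and exclude acetone, which consumes hydrazines.
2. Start with 1 to 2 mg/mL reagent and 1% acetic acid at 50 °C. Follow the reaction for 15 to 90 minutes in spiked product and choose a time on the plateau.
3. Inject 10 µL onto a 150 × 4.6 mm C18 at 1 mL/min, running 40 to 90% acetonitrile with 0.1% formic acid. Finish with a wash long enough to clear the product.
4. Validate against freshly derivatised standards, aiming for a quantitation limit at or below 30% of the specification and recoveries of 80 to 120%.
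5. Check early whether results for unspiked product keep rising with reaction time. This suggests that the product is releasing arylhydrazine and needs milder conditions.

If sensitivity falls short or the product fouls the column, derivatise a stronger solution and remove the product by precipitation or solid phase extraction. Recheck recovery, because the hydrophobic hydrazone can be lost with the solid.

The triple quadrupole becomes the better choice if the limit drops well below 1 ppm or coloured impurities cannot be resolved. Otherwise, book it once to confirm specificity. GC-MS of the acetone hydrazone is a useful fallback for volatile arylhydrazines, provided the product is kept out of the inlet.

Collect spike and purge data during development too, since ICH M7 may allow upstream control or periodic testing in place of testing every batch.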